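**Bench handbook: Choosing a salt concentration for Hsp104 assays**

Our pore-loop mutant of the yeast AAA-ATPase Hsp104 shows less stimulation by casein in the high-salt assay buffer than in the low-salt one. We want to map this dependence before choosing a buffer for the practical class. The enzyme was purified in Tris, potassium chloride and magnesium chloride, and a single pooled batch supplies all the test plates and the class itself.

1. Use the existing batch. Purifying with and without ADP matters when comparing variants, because nucleotide history can affect each differently. Here every well shares one history, and the question concerns only this stock.
2. Vary potassium chloride while fixing enzyme, ATP, magnesium and temperature, so that differences reflect salt.
3. Measure replicate initial rates with and without saturating casein, subtracting matched enzyme-free blanks. Record both rates and their ratio, because salt may shift basal activity too.
4. Choose a concentration that gives linear traces and clear stimulation, so that students can measure both rates reliably.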